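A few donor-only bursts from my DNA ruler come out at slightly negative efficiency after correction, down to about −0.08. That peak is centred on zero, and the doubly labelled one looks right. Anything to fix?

No, that is what properly corrected data look like. Donor-only molecules have a true efficiency of zero, and you subtract the average background and leakage from counts that fluctuate, so about half the bursts should land below zero. A tail to −0.08 is ordinary shot noise.

Keep the negative values, since clipping them biases the mean upwards, and plot from about −0.2 to 1.2 so the whole peak shows. Its centre makes a handy daily check: if it moves off zero by more than about 0.02, remeasure background and leakage.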